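How often do I credit a protein with something its attachment does?

I have been reading about a bacterial protein fragment that gathers at cell poles when fused to mCherry, but hardly at all with a strictly monomeric fluorescent partner. Probably mCherry pairs weakly with itself, giving the fragment help it needs.

Then there is a mutant kinase that is active with the purification tag MBP and almost inactive with GST, although wild type tolerates both. Perhaps MBP steadies it, or GST pairing aggravates its defect. In both cases, the supposed bystander helps decide the result.

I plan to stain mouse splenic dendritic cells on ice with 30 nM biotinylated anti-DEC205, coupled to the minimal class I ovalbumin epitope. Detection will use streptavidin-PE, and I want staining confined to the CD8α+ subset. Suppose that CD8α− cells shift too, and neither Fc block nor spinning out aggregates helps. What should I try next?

Both fixes assume that my attachment is a bystander too. But an added piece can supply an interaction that its carrier lacks. My peptide could be contributing as mCherry does, so that I overestimate DEC205 on CD8α− cells or discard a good clone.

This minimal epitope does bind dendritic cells, even in the cold, through an unidentified partner. Blocking DEC205 will therefore leave signal. I will make a similarly loaded isotype conjugate, then preincubate cells for 15 minutes with 15 µM free unbiotinylated peptide, 100 µg/ml unlabelled antibody, or both. Free peptide should remove most isotype staining and only part of the targeted staining.

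If so, my version of swapping tags is to fuse full-length ovalbumin genetically, with a longer peptide as second choice. I will accept the new reagent once receptor blockade abolishes its staining and its isotype counterpart sits near background.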